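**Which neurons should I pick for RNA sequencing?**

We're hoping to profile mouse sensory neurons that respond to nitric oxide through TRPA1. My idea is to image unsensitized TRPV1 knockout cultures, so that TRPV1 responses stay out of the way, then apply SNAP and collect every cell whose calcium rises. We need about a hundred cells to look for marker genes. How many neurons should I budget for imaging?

Change the source of your cells first. In those cultures, lacking TRPV1 pushes TRPA1's SNAP responses down to background, even though mustard oil still excites many neurons. You could end up sequencing mostly cells with unrelated calcium events.

Use wildtype neurons and silence TRPV1 on the day with 1 µM BCTC, added three minutes before a five-minute application of 3 mM SNAP. Pick cells whose rise starts after about a minute. Roughly a quarter of neurons normally respond slowly, and BCTC keeps about two thirds of those, giving one in six. A hundred cells therefore means imaging around 600 neurons, before picking losses.

Reports aren't uniform across labs and agonists, so do a trial run with plain wildtype, BCTC-treated wildtype and knockout dishes, comparing signal size and responder yield. Check that BCTC stops capsaicin responses entirely and that adding 100 µM AP-18, a TRPA1 blocker, removes the slow ones. Then scale your budget to that yield and collect from the BCTC-treated wildtype dishes.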